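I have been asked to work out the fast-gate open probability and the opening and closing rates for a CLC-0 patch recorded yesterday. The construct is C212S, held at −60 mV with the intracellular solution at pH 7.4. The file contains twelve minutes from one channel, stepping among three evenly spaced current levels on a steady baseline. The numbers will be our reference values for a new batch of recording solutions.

Before I count anything, I need to decide whether the time at zero current belongs to the fast gates. CLC-0 also has a slow gate that shuts both pores together. In Y512A it closes often even at pH 7.4, and some closures are brief enough to pass for fast ones. With that construct I would drop zero-current events longer than about five fast closed-time constants, or roughly 50 ms, to avoid underestimating the open probability and opening rate. I would also worry at pH 5, where both mutants inactivate more.

This patch is C212S at pH 7.4 and −60 mV, where slow closures are essentially absent. The ordinary analysis of the whole record is appropriate.

1. I will filter at about 100 Hz and idealize the trace into zero, one or two open pores.
2. I will total the time at each level as T₀, T₁ and T₂, and count the transitions Nᵢⱼ from level i to level j.
3. I will calculate the open probability as Po = (T₁/2 + T₂)/(T₀ + T₁ + T₂).
4. I will calculate the opening rate per pore as α = (N₀₁ + N₁₂)/(2T₀ + T₁), and the closing rate as β = (N₂₁ + N₁₀)/(2T₂ + T₁).
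5. I will correct for missed events if the dwells approach the filter's dead time.
6. I will run the routine checks for independent pores. The three occupancies should match (1−Po)², 2Po(1−Po) and Po², the zero-current time constant should be near 1/(2α), and N₁₂/T₁ should agree with α.

Slow closures as brief as fast ones cannot be strictly ruled out even in C212S, but trimming by duration would not remove them anyway. I will use all twelve minutes and report the three values with the recording conditions.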